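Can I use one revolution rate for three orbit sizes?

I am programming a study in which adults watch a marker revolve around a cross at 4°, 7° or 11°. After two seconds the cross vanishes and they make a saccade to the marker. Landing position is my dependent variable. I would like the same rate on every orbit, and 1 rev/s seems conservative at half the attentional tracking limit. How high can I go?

Your shared ceiling is probably near 0.29 rev/s. The tracking limit is a poor guide because saccades start undershooting at much lower speeds, even with your preview. At 1 rev/s, expect them to cover only about two thirds of the distance to the largest orbit.

The loss seems to depend mainly on speed along the path, v = 2πRf, for radius R and rate f. Decide what fraction g of the radius a saccade must cover, and calculate v_max = −100 ln[(g − 0.39)/0.56]. For g = 0.85, that is about 20°/s. Then f_max = v_max/(2πR) gives 0.80, 0.45 and 0.29 rev/s for your orbits. A common rate has to respect the lowest of these. Demanding 0.90 would bring it down to about 0.13.

Before committing, pilot a stationary marker and rates above and below the ceiling, removing the marker as the eye starts moving. Do not reject landings for missing the orbit, since that conceals the undershoot. Refit gain against speed and see whether radius explains anything extra, as the undershoot is better established than the scaling rule.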